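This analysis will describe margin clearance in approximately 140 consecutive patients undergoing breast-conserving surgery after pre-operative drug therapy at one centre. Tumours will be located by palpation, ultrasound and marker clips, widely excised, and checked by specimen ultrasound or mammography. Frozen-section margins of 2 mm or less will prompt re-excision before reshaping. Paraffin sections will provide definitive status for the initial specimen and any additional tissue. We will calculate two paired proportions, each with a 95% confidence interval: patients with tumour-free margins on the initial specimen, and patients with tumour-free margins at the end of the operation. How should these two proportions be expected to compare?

The two proportions differ through patients whose status changes during surgery. As a rough illustration, if 20% of 140 initial specimens have involved margins, 28 patients could benefit. If frozen section detects three-quarters and re-excision clears most of those, about 18 convert, raising clearance from 80% to about 93%. The reverse change requires a close but clear margin to be re-excised and reveal tumour at the new edge, which should affect very few patients.

Pre-operative therapy can leave scattered foci, and paraffin sections a few micrometres thick, taken millimetres apart, can miss them. Both proportions may therefore overstate complete removal. However, the endpoint is histological margin status, assessed by the same method at both stages. Missed foci would erase the gain only if they were heavily concentrated in the additional tissue, which is unlikely.

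The end-of-operation proportion should therefore be higher, by roughly 5–15 percentage points depending on initial positivity. It will probably remain below 100%, because frozen section misses some involved margins. Each confidence interval will extend roughly 4–7 points either side, and the gain should be judged from the paired difference, since the intervals may overlap despite a real improvement.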